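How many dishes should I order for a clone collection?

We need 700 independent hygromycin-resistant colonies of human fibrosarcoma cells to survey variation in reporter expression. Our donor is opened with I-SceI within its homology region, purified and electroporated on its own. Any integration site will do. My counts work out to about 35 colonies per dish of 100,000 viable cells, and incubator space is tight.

Best answer: Your present method needs 20 dishes, but digesting beforehand may be costing you about two thirds of your colonies. Try 10 micrograms of circular donor with about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL, so that cleavage happens after delivery.

Dishes equal desired colonies divided by the product of integration frequency and viable cells per dish. At a provisional frequency of 0.001, you need seven. Support for this gain is limited, so before ordering, compare both preparations per viable cell, matching total DNA with empty vector.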